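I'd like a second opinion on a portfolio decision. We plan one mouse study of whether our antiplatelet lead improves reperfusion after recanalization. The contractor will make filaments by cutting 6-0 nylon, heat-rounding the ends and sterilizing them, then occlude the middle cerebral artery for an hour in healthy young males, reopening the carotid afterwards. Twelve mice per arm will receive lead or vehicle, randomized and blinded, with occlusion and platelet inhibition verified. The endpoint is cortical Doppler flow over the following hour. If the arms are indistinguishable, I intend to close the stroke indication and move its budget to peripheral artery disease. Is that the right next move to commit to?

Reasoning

What would matching arms tell me? They would count against the lead only if platelets were limiting flow in the vehicle mice. Could bias, failed occlusion or underdosing explain a null? Blinding, randomization and the two verifications make those unlikely. Is twelve per arm enough? It could miss a modest effect, but should reveal a large one.

So does this procedure create the problem that the drug treats? The obstruction is nylon, and the surgeon pulls it out. There is no original clot to fragment or regrow. The filament has no coating that promotes thrombosis. The mice are young, with healthy vessels, and reopening the carotid restores inflow. I would expect much of the flow to return without treatment.

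Could platelets still matter? Yes. A heat-rounded tip can scrape the endothelium, and ischemia can recruit platelets to small vessels. But that injury is incidental and variable, and it can develop over many hours. Low flow in the first hour can also come from constriction, swelling or leukocyte plugs. Cortical Doppler cannot separate these causes, and it misses the deep tissue.

Would any planned check reveal the gap? I don't see one. Verified occlusion shows that ischemia occurred. Verified inhibition shows that the drug reached platelets. Neither shows that there was any thrombosis to prevent. I therefore think a null is quite likely even for a drug that could help patients whose vessels reocclude.

I would not commit to closing stroke on this result. I would spend the one study on a model with deliberate thrombotic injury and recanalization. First, have the contractor show in a small pilot that vehicle mice have a lasting flow deficit which a reference antiplatelet improves. If your lead then fails, with an interval that excludes a useful benefit, moving the budget is justified.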